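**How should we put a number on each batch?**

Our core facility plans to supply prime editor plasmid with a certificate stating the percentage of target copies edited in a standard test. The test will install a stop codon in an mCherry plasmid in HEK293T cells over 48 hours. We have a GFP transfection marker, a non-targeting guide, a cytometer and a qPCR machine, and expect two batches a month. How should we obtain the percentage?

**Best answer**

Those supplies invite a comparison between an enzyme that reaches its target and one that never does. Such a contrast bundles the activity you care about with the ordinary consequences of being present, and makes the activity look stronger.

Think of a transporter in artificial vesicles that seems to be regulated by calcium. Magnesium works equally well, probably because the membranes simply need divalent ions, and an ion-free control hides the distinction.

For you, the ordinary consequence comes from sending a nickase to mCherry. By an unknown mechanism, this can decrease the protein without any edit being written. Transcript levels can stay the same, so qPCR won't catch it. Certificates based on dimming would tend to promise more than the batches deliver.

Run three matched transfections: editor with non-targeting guide, editor with pegRNA, and reverse-transcriptase-free H840A nickase with that pegRNA. Collect DNA when you do the cytometry. The nickase group's drop in normalized mCherry gives your background. For the certificate, deep-sequence the target amplicon, divide the reads carrying exactly the intended edit by all aligned reads, and give indels on a separate line.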